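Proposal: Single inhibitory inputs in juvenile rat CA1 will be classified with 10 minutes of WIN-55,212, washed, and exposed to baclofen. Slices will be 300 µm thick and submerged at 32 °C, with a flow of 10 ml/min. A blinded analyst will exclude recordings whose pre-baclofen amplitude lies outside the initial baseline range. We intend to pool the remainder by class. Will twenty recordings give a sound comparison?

Review: Subjective exclusion would be most reviewers' complaint, and blinding with a fixed rule answers it. However, your rule demands recovery from a probe that is applied for much longer than identification requires. Lipid-soluble probes reverse poorly after extended exposure, probably through build-up in the tissue. A recovery criterion then removes the strongest responders, however impartially it is applied.

WIN-insensitive inputs will pass easily, while most clearly sensitive ones are likely to fail. Twenty recordings could leave you with one full group and a handful of weak or misclassified responders in the other. Adding recordings would preserve that bias.

Keep the rule and change the exposure. WIN need not be treated as irreversible when all you want is a class, since a short, partial response can wash out at your flow and temperature. Specify a 5-minute baseline and 1 µM WIN for 2 minutes. Expect a mean reduction near 40% in sensitive inputs, with enough scatter that the analyst should compare the averaged dip with baseline windows of equal length. Follow with about 5 minutes of antagonist-free wash, extended if necessary, and give baclofen only after stable recovery.

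Support for this timing comes from a single laboratory, so report exclusions by class, and fix the sample size once you know how many sensitive inputs pass.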